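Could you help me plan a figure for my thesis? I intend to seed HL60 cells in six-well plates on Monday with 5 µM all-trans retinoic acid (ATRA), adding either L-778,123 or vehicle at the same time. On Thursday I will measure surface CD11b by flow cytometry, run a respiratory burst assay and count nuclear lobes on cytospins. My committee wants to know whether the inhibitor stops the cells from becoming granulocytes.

Add a transcript measurement and a washout arm, because your three assays cannot answer that question even if they agree. In these cells, continuous L-778,123 lowers surface CD11b, weakens the burst and almost eliminates segmented nuclei while granulocytic mRNAs are strongly induced.

1. On Monday, set up untreated, drug-only, ATRA plus vehicle and ATRA plus drug cultures, with enough cells for RNA as well as your planned assays.
2. Start two more cultures for the washout, one with 5 µM ATRA plus drug and one with ATRA plus vehicle.
3. On Tuesday, at 24 hours, wash those two cultures and return them to medium containing neither compound.
4. On Thursday, which is Day 3, measure ITGAM, ITGB2 and JAML by RT-qPCR in the first four conditions. Normalize to stable reference genes and compare with untreated cells. Expect strong induction with ATRA even when the drug is present.
5. On the same day, run staining, burst and cytospins on all six conditions. Compare the drug washout with the matching ATRA pulse. Surface markers and a functional burst develop after washout.
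6. Score the nuclei separately. ATRA controls have about three lobes, but washed-out cells stay about as unlobulated as those exposed for 72 hours. The drug disrupts a remodeling step on the first day that is separable from differentiation.
7. Stain both intact and permeabilized cells for CD11b in the continuous ATRA cultures. If the drug leaves total protein near normal while the surface signal is low, the marker is made but not displayed.

Transcripts alone will not show that continuously treated cells are mature. Faulty trafficking and blunted Ras signalling might account for their staining and burst, but so might a reversible arrest after transcription.

Build the figure around the transcripts and the washout, and give nuclear shape its own panel.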